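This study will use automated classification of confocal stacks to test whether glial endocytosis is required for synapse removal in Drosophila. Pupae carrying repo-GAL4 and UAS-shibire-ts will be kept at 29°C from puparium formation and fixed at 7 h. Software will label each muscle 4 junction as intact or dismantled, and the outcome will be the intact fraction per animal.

A quick contrast with UAS-only pupae would overstate what shibire does. Those animals dismantle almost normally, whereas repo-GAL4 alone leaves half or more of these junctions intact, which can explain most of the gap. Even a perfect classifier will count those junctions.

The first imaging batch will therefore include offspring of driver × background and UAS-shibire-ts × the same background, reared at 18°C and shifted alongside the experimental animals. All stacks will receive identical processing. We will report both controls and define the effect as the experimental intact fraction minus the driver-only fraction.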